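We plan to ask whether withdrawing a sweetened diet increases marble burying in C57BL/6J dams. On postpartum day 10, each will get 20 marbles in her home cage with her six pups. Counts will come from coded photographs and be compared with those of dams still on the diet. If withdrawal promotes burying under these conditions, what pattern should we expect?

**Best answer:** People will ask about scorer bias, but coded photographs take care of that. What catches my eye is an assay developed in one kind of animal being used in another, where the customary baseline may be badly wrong. Solitary nonlactating mice often bury half the marbles, while dams with pups manage about one. That ruins tests of a suppressing drug such as citalopram, for which the litter must be removed and the dose established in dams.

Your controls may well be that low too. But you are looking for an increase over concurrent controls, and a low starting point leaves nearly all 20 marbles available. It cannot cap the rise that you want to detect.

Expect controls at roughly zero to two and, if your hypothesis holds, higher counts after withdrawal. Leave the pups in place, score marbles at least two-thirds covered after 20 minutes, and compare the groups as planned.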